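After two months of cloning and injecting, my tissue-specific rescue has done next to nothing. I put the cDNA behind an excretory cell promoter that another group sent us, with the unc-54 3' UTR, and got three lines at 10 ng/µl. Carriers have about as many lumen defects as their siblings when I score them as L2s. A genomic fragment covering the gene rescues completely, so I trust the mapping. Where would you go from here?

I'd suspect the promoter first. The lumen forms in the embryo, and some excretory promoters come on too late to help. In order of likelihood:

1. Expression is late or absent. Sequence the plasmid and check a promoter::GFP fusion from comma stage to hatching. If it misses that window, switch to a promoter with documented embryonic canal expression.
2. The cDNA doesn't work. It may be the wrong isoform or express poorly without introns. Test it under the promoter from your rescuing fragment, and use the genomic coding region if it fails.
3. The gene is needed elsewhere, such as the duct, pore or epidermis. Mosaic analysis of your genomic array, remade with a nuclear marker, will tell you which promoters to try.
4. The dose is wrong. Try 30 to 50 ng/µl if expression is faint, or 1 to 2 if your arrays cause canal defects in wild type.

Inject the reporter and the native promoter cDNA construct in the same week, as together they separate the first two causes. If both work, go to mosaics. While you wait, score freshly hatched L1s from your existing lines, in case early rescue fades by L2, and don't count the present result as evidence against a role in the canal.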